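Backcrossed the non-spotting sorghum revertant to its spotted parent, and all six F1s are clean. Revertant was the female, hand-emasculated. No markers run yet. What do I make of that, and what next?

Most likely the reversion is dominant, through either a restored gene or a second-site suppressor. However, selfs would look identical, and emasculation can miss anthers.

- Bag and self all six, then grow about 40 progeny each beside the spotted parent. Roughly three clean to one spotted supports a real cross and one dominant factor. An entirely clean family suggests a self.
- Repeat the cross with the spotted parent as female. If spotting is recessive, selfs will be spotted, so clean progeny are informative.
- Check the revertant's background with markers to exclude stray seed or pollen. Routine markers probably won't distinguish it from its true parent.
- Cross the revertant to wild type. Spotted F2s indicate a separate suppressor, while none among 100 suggests a change at or near the original gene.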